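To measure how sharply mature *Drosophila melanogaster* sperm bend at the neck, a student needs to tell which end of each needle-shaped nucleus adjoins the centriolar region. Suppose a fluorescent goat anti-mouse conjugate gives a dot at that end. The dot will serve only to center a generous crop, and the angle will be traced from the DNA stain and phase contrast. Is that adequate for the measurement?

Start with what makes the dot. Its light is the sum of secondary attached to any primary and secondary attached directly to the specimen. In mature fly sperm, most goat and donkey IgG conjugates supply the second contribution at the nuclear base. This matters when a dot is taken to show that a particular protein is present, because only the first contribution could support that claim. Such work calls for a chicken IgY or alpaca VHH secondary, with controls examined on mature sperm.

Now follow what enters the student's result. The angle is the difference between the direction of the nucleus and that of the adjoining tail, and both come from other channels. The dot merely selects where to look, and no protein identity is inferred from it. Direct binding falls in the centriolar region, so it serves this purpose. Its overlap with the centriole marker Poc1B-GFP is only partial, but a generous crop needs only an approximate position.

Use the goat conjugate as planned, crop around each dot, and trace the angles.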